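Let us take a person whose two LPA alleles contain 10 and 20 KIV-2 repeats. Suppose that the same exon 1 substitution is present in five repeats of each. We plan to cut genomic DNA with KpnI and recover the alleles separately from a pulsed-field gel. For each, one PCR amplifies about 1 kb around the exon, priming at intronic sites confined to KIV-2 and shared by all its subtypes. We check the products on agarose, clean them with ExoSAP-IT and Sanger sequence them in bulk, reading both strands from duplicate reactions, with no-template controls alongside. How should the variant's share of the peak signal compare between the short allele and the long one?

I start by counting templates. Each repeat supplies one amplicon, so the short allele offers five variant copies in ten, and the long allele five in twenty. At about 5.5 kb per repeat, the KpnI fragments differ by roughly 55 kb, which a pulsed-field gel separates comfortably.

Could the similar neighbouring kringles contribute? The priming sites are confined to KIV-2, so that is unlikely. Even if one neighbouring copy amplified at full efficiency, I would get five in eleven and five in twenty-one, or 45% and 24%, which barely changes the comparison.

Could saturation erase the difference? The long allele supplies twice as many targets per molecule, worth about one PCR cycle. When the reaction plateaus, variant and normal products slow together, so their ratio survives. Unequal dye-terminator signals may shift the peak shares by several points, but they act in the same direction for both alleles, and reading both strands helps expose that.

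I therefore expect the variant to contribute about 50% of the combined signal in the short allele and about 25% in the long one. That means two roughly equal peaks versus a variant peak about a third the height of the normal one, both above the usual Sanger detection limit.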